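Can getting a molecule ready for measurement change what it is? Returning copper and zinc to the enzyme SOD1 restores its activity, but can also oxidize its cysteines. Resistance to aggregation is then credited to the metals, although the unnoticed oxidation may contribute.

Similarly, gel purification alters RNA carrying a propargyl group on adenosine N3, probably by opening the modified ring. The tag still works in click reactions, so that test misses the change. Both procedures deliver a new form that passes a familiar check.

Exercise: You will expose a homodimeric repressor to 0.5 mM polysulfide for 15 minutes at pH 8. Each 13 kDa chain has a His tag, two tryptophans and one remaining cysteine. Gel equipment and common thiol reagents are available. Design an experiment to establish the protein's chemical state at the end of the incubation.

Solution: The familiar check would be a maleimide-PEG (MalPEG) shift reversed by DTT. But labeling, like metal loading or purification, can alter its subject. Subunits crosslinked by polysulfide can come apart as PEGylated monomers, probably through cleavage of a sulfur bridge. Free persulfide then reads high, and even complete dimerization can go unseen.

The reversible shift therefore supports added sulfur, while the starting form must be read from protein that never met the label. Make three aliquots, leaving one unlabeled, adding 1–5 mM MalPEG to another, and adding MalPEG then excess DTT to the last. Compare them, unboiled, by non-reducing SDS-PAGE. Given a reversible shift, unlabeled monomer supports a persulfide or longer chain, whereas unlabeled dimer that vanishes on labeling suggests a labile bridge.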